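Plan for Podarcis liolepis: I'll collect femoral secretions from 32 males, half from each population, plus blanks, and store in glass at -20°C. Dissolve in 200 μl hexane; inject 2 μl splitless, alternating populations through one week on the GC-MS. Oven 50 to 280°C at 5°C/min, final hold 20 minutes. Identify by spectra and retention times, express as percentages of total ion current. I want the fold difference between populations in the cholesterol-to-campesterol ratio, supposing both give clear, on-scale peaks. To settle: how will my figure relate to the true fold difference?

Cholesterol and campesterol leave the femoral pores in the same waxy secretion, so the amount collected does not affect their ratio. Both are involatile and reasonably stable in glass at -20°C. They share the same ring system and differ by one side-chain methyl group, so any slight oxidation or adsorption should affect them similarly.

The first possible loss is at dissolution, because hexane leaves protein behind and may leave some lipid trapped within it. To distort the comparison, this would have to favour one sterol over the other, and do so differently in the two populations. That is unlikely to be appreciable for such similar molecules. Esterified sterol does not join the free sterol peaks, so the measurement describes the free compounds.

In the inlet and column, some underivatised sterol may adsorb or dehydrate, and transfer and detector sensitivity may drift during the week. Changes in injection volume or overall sensitivity affect both peaks together and cancel. Any selective drift, roughly a few percent on a sound instrument, is shared between populations by the alternating order. The 20-minute hold allows the sterols to elute, and their spectra, with molecular ions at m/z 386 and 400, secure their identities despite small retention shifts.

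At detection and calculation, the two sterols need not give equal ion current per unit mass, and their percentages depend on everything else in the chromatogram. However, dividing one percentage by the other removes the total exactly. Dividing one population's ratio by the other's then removes the relative response factor, which should be nearly constant for clear, on-scale peaks.

The measured fold difference should therefore match the true fold difference, within sampling and measurement error. A true twofold difference should read as about twofold without response correction, even though each population's individual ratio may be offset from its true mass ratio.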